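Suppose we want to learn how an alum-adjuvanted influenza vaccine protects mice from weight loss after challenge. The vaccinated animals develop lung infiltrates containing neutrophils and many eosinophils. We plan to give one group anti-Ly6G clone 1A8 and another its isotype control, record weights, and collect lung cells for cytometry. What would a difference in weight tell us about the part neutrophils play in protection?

The difference between groups reflects everything the antibody changes. As a simple bookkeeping model, write

weight effect = a × neutrophils lost + b × eosinophils lost,

where a and b are the unknown effects per cell. The usual reading sets eosinophil loss to zero. Yet 1A8 lowers eosinophils in some inflamed lungs, so with this vaccine that term must be measured.

Eosinophils can stain for Ly6G, so a gate that excludes Ly6G-positive cells could omit the very ones being lost. Count them instead as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. Using absolute numbers,

percent loss = 100 × (1 − treated count / isotype count).

If eosinophils are preserved, the second term drops out and the ordinary interpretation is reasonable. If they fall, one comparison leaves two unknowns. Obtain a second by testing anti-CCR3 against its own rat IgG2b control. It must spare neutrophils, to remove the first term, and deplete eosinophils at least as thoroughly as 1A8, to test the second fairly.

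Should both antibodies weaken protection, eosinophil loss could account for both, and the next thing to try is 1A8 versus isotype in mice without eosinophils. Should only 1A8 weaken it, conclude that the data support a neutrophil contribution.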